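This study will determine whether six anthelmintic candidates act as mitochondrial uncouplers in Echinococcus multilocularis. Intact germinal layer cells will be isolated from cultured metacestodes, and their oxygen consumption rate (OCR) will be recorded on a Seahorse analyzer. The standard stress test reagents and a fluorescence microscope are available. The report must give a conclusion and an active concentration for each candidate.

**Establish first whether rotenone plus antimycin A lowers OCR in these cells.** A pilot will compare the pair with vehicle, using mammalian cells to verify the stocks. One laboratory has described germinal layer cells as unresponsive to the pair, for unknown reasons, despite responding to FCCP. Labelling the remainder non-mitochondrial would then leave corrected rates near zero and destabilize any ratio based on them.

A clear lower plateau will justify the conventional correction. If there is no response, we will omit the injection and subtraction, report the mitochondrial share as undetermined, and proceed as follows.

**Acquisition.** Cells equivalent to about 100 µg of protein per well will be attached to adhesive-coated plates in Seahorse DMEM containing 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. Baseline readings will be followed by 1.5 µM oligomycin, and then by candidate, FCCP or matched DMSO in separate wells.

**Concentrations.** FCCP will span 0.05–1.6 µM, with a peak expected near 0.4–0.5 µM. Candidates will be titrated individually because their peaks may lie several times higher.

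**Primary outcome.** For each well, we will compute **(OCR after − OCR before) / OCR before** from the readings immediately flanking the test injection. The denominator must lie well above cell-free background.

**Comparisons.** Every plate will carry DMSO and FCCP, and at least three independent experiments will be performed. Peak responses will be reported with their concentrations, since similar peaks can conceal different potencies.

**Confirmation.** Cells will receive candidate, initially at 10 µM, or a control for one hour, followed by 0.1 µM TMRE for 30 minutes to assess membrane potential. After washing, about 30 aggregates per condition will be imaged and scored as integrated fluorescence divided by area.

**Decision.** Increased OCR combined with reduced fluorescence will count as support for uncoupling. Neither reversal by the inhibitors nor altered mitochondrial ultrastructure will be required.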